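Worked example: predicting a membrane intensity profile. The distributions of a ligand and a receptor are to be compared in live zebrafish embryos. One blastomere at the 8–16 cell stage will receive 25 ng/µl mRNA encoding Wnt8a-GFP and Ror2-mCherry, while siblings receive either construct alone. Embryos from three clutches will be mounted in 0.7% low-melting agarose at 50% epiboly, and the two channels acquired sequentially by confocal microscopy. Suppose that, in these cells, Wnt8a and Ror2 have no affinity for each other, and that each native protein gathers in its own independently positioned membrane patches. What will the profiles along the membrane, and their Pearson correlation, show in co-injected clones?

I picture a line traced along the membrane, with green rising wherever it crosses a Wnt8a patch and red rising wherever it crosses a Ror2 patch. If those patches are positioned independently, a bright green pixel tells me nothing about the red signal there, so the expected covariance is zero. But I am imaging fusions, and I need to ask whether they will behave like the native proteins.

Could the tags bring them together? Some GFP variants dimerize weakly, and confinement to a membrane encourages that. To merge the two sets of patches, though, GFP would have to bind mCherry. These come from different lineages, jellyfish and coral, and have no appreciable affinity for each other. Any GFP self-association would alter the green patches without recruiting red.

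Next I consider shared geometry. Folds, changes in focus and differences in inherited mRNA can brighten both channels together. This could produce a substantial correlation if I pooled bright and dim cells, included background, or drew the line across the membrane. Along an in-focus stretch of one cell, however, the contrast between distinct patches should dominate, leaving at most a modest positive contribution. Bleed-through should be smaller still, since these fluorophores are well separated, acquisition is sequential, and the single-construct siblings would reveal it.

I therefore expect both profiles to show peaks, mostly at different positions, with occasional chance overlaps and no consistent tendency to rise and fall together. The Pearson correlation along individual membranes should scatter around zero, perhaps averaging slightly positive because of geometry. I would not expect a strongly negative value, since that would require the patches to exclude one another.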